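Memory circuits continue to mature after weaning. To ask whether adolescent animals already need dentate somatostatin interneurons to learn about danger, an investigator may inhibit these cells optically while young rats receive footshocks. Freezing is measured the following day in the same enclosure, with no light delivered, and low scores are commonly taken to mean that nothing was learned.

Such scores can conceal a memory that requires renewed inhibition. The investigator should therefore reapply the training light for three minutes, between two-minute dark periods, in both the conditioning enclosure and a novel one, without shocks and in counterbalanced order. Somatostatin inhibition can unmask fear in novel surroundings, but other manipulations may require the familiar ones. A reversible increase over baseline indicates learning, provided fluorophore controls and opsin animals shocked without light lack it. Evidence from mice is mixed, so the effect must be checked at each age and in each species.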